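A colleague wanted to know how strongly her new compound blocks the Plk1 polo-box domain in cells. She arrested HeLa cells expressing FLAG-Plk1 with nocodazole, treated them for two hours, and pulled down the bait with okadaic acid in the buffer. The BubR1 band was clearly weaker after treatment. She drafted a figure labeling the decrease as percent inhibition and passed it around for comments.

The figure may overstate direct blocking. BubR1 recovery can fall by a third to over half without competition, despite nocodazole and okadaic acid, probably because inhibiting Plk1 weakens Cdk1, which primes BubR1 for docking. She should blot for phosphorylated PBIP1/CENP-U, which Plk1 primes itself, divide by bait, and report 1 − treated/vehicle, provided its shifted band persists in the input. She should also repeat with a compound-resistant Plk1 that still binds phosphopeptide, where any loss is indirect or off-target. Findings differ between labs, so she should test both partners on that bait.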